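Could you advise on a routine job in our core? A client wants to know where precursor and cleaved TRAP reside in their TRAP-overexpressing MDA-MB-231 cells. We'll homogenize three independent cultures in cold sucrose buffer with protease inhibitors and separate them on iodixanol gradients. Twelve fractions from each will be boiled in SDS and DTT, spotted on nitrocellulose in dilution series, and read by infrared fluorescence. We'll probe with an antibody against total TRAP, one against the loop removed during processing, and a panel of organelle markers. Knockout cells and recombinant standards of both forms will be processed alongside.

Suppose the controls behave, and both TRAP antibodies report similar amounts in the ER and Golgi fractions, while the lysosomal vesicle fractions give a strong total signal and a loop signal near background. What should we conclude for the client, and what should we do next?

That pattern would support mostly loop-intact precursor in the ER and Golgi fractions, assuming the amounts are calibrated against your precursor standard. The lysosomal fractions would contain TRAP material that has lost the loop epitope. Could the loop still be present in those samples and simply go undetected? In a folded protein, a conformation or binding partner might cover it, but every fraction here is boiled in SDS and DTT before spotting. The same antibody also reads the ER and Golgi material properly after that treatment. Your standards and dilution series account for unequal sensitivity, and the knockout shows that the strong total signal really is TRAP. The straightforward reading is that the loop has been removed, which is what processing does in an acidic, protease-rich compartment.

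Run the job as planned. Calibrate both antibodies against the precursor standard, estimate cleaved TRAP as total minus loop-bearing protein, and plot both forms against the organelle markers for all three cultures. Then report that the ER and Golgi fractions hold mainly precursor and the lysosomal vesicle fractions mainly cleaved TRAP. If the client also wants fragment sizes, a reducing western of leftover peak fractions would supply them, but the report need not wait.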